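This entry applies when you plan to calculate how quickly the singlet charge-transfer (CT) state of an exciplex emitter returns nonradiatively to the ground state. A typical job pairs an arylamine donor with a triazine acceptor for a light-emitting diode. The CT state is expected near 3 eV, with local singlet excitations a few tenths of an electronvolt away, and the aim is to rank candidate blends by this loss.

1. Calculate the ground state and all low-lying excitations together, so that every coupling shares the same input.

2. Obtain two-state fragment charge difference (FCD) couplings as a baseline. Do not stop here, as some recombination values in a crowded donor–buckybowl complex run about 30 to 100 times above multistate ones. My own view is that ignored mixing with neighboring states raises them.

3. Diagonalize the donor-minus-acceptor charge matrix over the full set, including the ground state. This separates neutral combinations, with eigenvalues near 0, from CT combinations near ±2.

4. Express the Hamiltonian in that basis and rediagonalize within each block. The remaining off-diagonal elements are the multistate FCD couplings.

5. Add a few states and repeat, since these values may have errors of their own.

6. Above all, compare the recombination couplings for every blend. Labs get differing outcomes, so no borrowed correction factor will do, and separation couplings are too insensitive to serve as a proxy.

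7. Where the schemes conflict, rank the blends initially by multistate rates, listing the other rates alongside to expose any change in order.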